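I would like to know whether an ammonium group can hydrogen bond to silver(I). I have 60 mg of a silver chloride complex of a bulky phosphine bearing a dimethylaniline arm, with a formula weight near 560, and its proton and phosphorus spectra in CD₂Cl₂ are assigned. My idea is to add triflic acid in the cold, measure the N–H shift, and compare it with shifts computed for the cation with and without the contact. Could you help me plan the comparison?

The usual way to make such a cation is a strong acid with a weakly coordinating anion, but here that is likely to remove the metal. Silver is labile, and precipitation of AgCl leaves the proton on phosphorus even near −70 °C. You would be comparing your calculations with a phosphonium salt. HBF₄ is untested but probably does the same.

Use HCl. Its chloride appears to bind silver, giving a soluble ammonium dichloroargentate zwitterion that keeps the Ag–P bond.

1. Dissolve 10 mg, about 18 µmol, in CD₂Cl₂ and take reference spectra at −70 °C.
2. In a dry ice bath, add 4.5 µL of 4 M HCl in dioxane, which is one equivalent. Transfer cold and acquire at −70 °C. Some starting complex may remain.
3. If the new ³¹P signal is shapeless, warm to −60 °C and then −50 °C to reveal a broad doublet. Go no higher, because decomposition can follow.
4. Confirm that the doublet survives proton decoupling, with a splitting roughly a quarter smaller than before. A decoupled singlet, with a P–H proton doublet near 6.6 ppm, means silver has left.
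5. Locate the N–H near 10 ppm and verify it by ¹H–¹⁵N HSQC. The N-methyl signal should move about 1 ppm downfield.
6. If your probe permits, find the silver shift by stepping the ¹⁰⁹Ag decoupling frequency while observing ³¹P.
7. Compute shifts and couplings for the zwitterion, including both N–H···Ag and N–H···Cl conformers. This preparation does not give the cation you intended to model.

The two conformers may be nearly equal in energy and indistinguishable by NMR, so a downfield N–H cannot establish a bond to silver. The approach rests on one ligand and a computed assignment, so use these checks to establish your own product and temperature limit.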